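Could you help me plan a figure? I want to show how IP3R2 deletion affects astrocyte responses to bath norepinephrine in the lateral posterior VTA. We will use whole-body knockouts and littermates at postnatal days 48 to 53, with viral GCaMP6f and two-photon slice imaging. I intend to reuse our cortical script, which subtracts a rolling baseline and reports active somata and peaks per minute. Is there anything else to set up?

The rolling baseline stands out, because it can erase the very response that VTA knockouts give. Their somata can show a prolonged rise at about a third of the height of wild-type oscillations, and roughly 90% may do so. Your script could absorb that rise and report silence, which would look believable to anyone used to nearly silent cortical knockout somata.

Start by establishing that norepinephrine activates your wild-type VTA slices. Labs get different results here, and nobody knows why. Should yours fail to respond, bring in hippocampal slices as a positive control, and make no claim from inactive VTA knockouts.

Then run the littermates through one protocol:

1. Outline GCaMP-expressing somata at 820 nm, where brightness is independent of calcium, so that selection is not biased toward responders.
2. Image at 920 nm with 1 μM TTX in the bath. Acquire three baseline recordings of two minutes each, followed by three minutes of 10 μM norepinephrine.
3. Replace the rolling baseline with a fixed pre-drug F0, and calculate (F − F0)/F0.
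4. Define the start of the response as the moment the whole-field trace passes its baseline mean plus two standard deviations.
5. Count the somata that pass their own baseline mean plus four standard deviations within the next 60 seconds.
6. In those somata, measure maximum amplitude and area under the curve over that minute, and note whether each trace oscillates or stays elevated.

Drop peaks per minute, as the knockout traces have no reliably separable peaks. Even with the baseline repaired, the percentage of active cells will conceal most of the effect, since it can be high in both groups. Area, by contrast, should fall by about half.

Give the main panels to example traces, amplitude and area, and present the responder percentage as supporting information.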